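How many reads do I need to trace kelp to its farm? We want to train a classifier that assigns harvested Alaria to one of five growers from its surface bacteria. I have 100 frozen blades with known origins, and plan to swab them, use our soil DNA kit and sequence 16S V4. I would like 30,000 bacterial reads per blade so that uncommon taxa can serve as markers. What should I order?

Order 30,000/(1 − f), where f is the chloroplast fraction in a pilot. Reduce f first, because swabs tear host cells and bead-beating kits can increase chloroplast carryover, crowding out your markers.

Agitate thawed tissue in sterile phosphate-buffered saline plus 1% BFR Peroxyvir detergent–enzyme mix (two hours, 25 °C, 180 rpm). Spin out debris (300 × g, 15 minutes), then centrifuge the supernatant (10,000 × g, 10 minutes, 4 °C). Try QIAamp Fast DNA Stool on that pellet, since kelp extracts need inhibitor removal more than high yield.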